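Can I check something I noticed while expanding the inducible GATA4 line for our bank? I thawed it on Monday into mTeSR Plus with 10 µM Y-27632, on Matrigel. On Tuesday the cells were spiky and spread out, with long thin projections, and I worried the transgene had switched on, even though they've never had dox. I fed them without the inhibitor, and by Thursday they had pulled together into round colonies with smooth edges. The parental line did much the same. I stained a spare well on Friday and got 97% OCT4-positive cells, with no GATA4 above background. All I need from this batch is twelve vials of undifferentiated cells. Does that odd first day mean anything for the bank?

No, that first day means nothing for the bank. Spiky, spread-out cells with long projections are the normal response to Y-27632, which relaxes the actomyosin tension that keeps colonies compact. They round up once it is withdrawn, just as yours did. The parental line doing the same, along with 97% OCT4 and no GATA4 above background, leaves no reason to suspect the transgene.

Go ahead and freeze your twelve vials when the cultures are about 70 to 80% confluent and still growing well. Around a million cells per vial in CryoStor CS10 or your usual freezing medium works well. Cool at about 1°C per minute to -80°C and move them to liquid nitrogen the next day.

Expect the same spiky look whenever these vials are thawed into the inhibitor. A line on the bank record saying so will spare the next person the worry.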